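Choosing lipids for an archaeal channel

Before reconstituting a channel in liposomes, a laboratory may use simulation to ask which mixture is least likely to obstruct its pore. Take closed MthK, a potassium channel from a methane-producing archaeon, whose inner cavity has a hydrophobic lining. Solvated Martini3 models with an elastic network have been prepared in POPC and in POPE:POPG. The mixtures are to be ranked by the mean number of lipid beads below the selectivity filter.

Such a ranking may hold only while the cavity contains water. A hydrophobic pore that dries atomistically can remain wet in Martini3, perhaps because the network stops its walls from rearranging. Once water is excluded, far more lipid may enter and the mixtures may become indistinguishable.

Unless the closed pore is known to stay hydrated, prepare wet and dry versions of each system. For the dry version, delete the cavity water and impose V = ½k(R − r)² on water beads at distances r < R from the cavity centre. Adjust R and k until the cavity alone stays dry. Hold the backbone at about 1 kJ/mol/nm² in both versions, and confirm that the sphere remains aligned with the cavity.

Collect tens of microseconds per condition across independent builds. Count water, headgroups and tails separately, and multiply by about four to compare with any atomistic data. Give one ranking for each hydration state, since an advantage found only in the wet pore may not apply to the fully closed channel.

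This behaviour is documented only for BK, so measure hydration in MthK itself. Imposed drying cannot show how often the pore dries unaided.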